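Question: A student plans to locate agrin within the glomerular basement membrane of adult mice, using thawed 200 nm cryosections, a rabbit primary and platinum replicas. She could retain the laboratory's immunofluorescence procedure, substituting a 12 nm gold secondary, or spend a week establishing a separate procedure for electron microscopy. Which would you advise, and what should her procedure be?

Model answer: The substitution assumes that a bigger reagent will travel through a crowded structure as well as a smaller one does. When surroundings limit entry, signal reflects accessibility as well as amount, and the most sheltered sites look emptiest. In rat brain, for example, the vessels most heavily wrapped by astrocytes often stain worst for collagen IV, possibly because antibody cannot get through the wrapping.

Here the shelter is the basement membrane itself, which probably hinders the gold conjugate. Agrin that is readily seen by fluorescence can attract almost no particles, even in sections this thin. She would risk losing the pattern or reporting it as patchy.

She should spend the week, and establish labelling in three layers: rabbit primary, unconjugated goat anti-rabbit IgG, and gold anti-goat. The middle antibody may reach buried primaries and give the gold more sites that it can bind. She should block with IgG-free BSA, since the conjugate would bind goat serum, and incubate the primary overnight at 4°C. Two to three hours is a starting guess for the bridge, followed by gold at about 1:15 for two hours, with washes between. No-primary and no-bridge sections should guide titration of the bridge.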